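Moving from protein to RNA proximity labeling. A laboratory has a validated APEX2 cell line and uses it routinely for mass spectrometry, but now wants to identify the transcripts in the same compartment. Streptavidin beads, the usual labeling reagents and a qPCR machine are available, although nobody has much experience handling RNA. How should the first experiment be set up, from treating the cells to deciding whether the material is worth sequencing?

Run a small APEX-seq pilot, and let RT-qPCR decide whether to sequence. Use three labeled and three no-peroxide samples, each from a 10 cm dish. Work with gloves, filter tips and RNase-free solutions, and practice the extraction on spare cells first.

1. Incubate cells with probe for 30 minutes at 37 °C. Your usual 0.5 mM biotin-phenol is reasonable when cells are plentiful, but start with 5 mM biotin-aniline if material is limited, since it recovers more RNA. Add fresh peroxide to 1 mM for one minute. Wash three times with PBS containing 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Confirm labeling by protein blot from a parallel well.

2. Drain thoroughly, lyse immediately and purify RNA on a column with DNase treatment. Aim for a RIN above 8, or sharp rRNA bands on a gel, and save 1 µg as input.

3. Prepare about 10 µl of magnetic streptavidin beads per 25 µg of RNA. Wash twice in 0.1 M NaOH with 50 mM NaCl to remove RNases, then in 0.1 M NaCl.

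4. Bind 25 µg of RNA for two hours at 4 °C in 5 mM Tris pH 7.5, 0.5 mM EDTA, 1 M NaCl and 0.1% Tween 20. Wash at least three times in that buffer, changing tubes for the last wash.

5. Release the RNA with proteinase K in detergent-containing buffer, for an hour at 42 °C and an hour at 55 °C, then clean up on a small column. Expect nanograms, too little for a NanoDrop.

6. Freeze half, and assay three or four expected residents and a similar number of excluded transcripts. Calculate percent of input, since housekeeping normalization is unreliable here.

As a rule of thumb, sequence if residents are consistently about tenfold above the no-peroxide control and severalfold above excluded transcripts. Twofold spatial enrichment can be real in compartments open to the cytosol, but these need an identically labeled cytosolic APEX2 reference. Include the inputs, and use rRNA depletion if noncoding or nascent RNA matters.

High recovery in controls calls for fewer beads and more washing. If protein labeling is strong but RNA recovery is poor, compare biotin-aniline at 0.5 and 5 mM, since the gain may vary between lines. Keep the higher dose if yield rises while the ratio of resident to excluded transcripts holds. Avoid 5 mM biotin-phenol, which strengthens the protein blot but captures more off-target RNA.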